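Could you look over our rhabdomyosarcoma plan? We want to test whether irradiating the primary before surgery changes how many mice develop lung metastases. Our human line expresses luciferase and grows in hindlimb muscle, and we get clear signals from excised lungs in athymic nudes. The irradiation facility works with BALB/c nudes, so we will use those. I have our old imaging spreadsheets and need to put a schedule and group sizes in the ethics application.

A lung registers as luminescent only when its deposits are large enough to detect. Your spreadsheets therefore describe incidence multiplied by sensitivity in the old host, and sensitivity can collapse when the host changes. With Ewing sarcoma, moving from athymic to BALB/c nudes can remove essentially all lung signal while leaving around half the mice with micrometastases. If your line behaves similarly, both arms will read zero at any group size.

Write histological incidence into the application as the primary endpoint. The evidence is thin, varies between labs and concerns another tumor, so request two stages.

First, check your line in about ten untreated BALB/c nudes, ideally with an athymic group. Remove primaries at the same volume, say 0.8–1 cm³. If the new hosts take longer to get there, be prepared for smaller metastases. Keep your usual postoperative interval, since waiting longer may not recover the signal.

At necropsy, image each lung and fix it regardless of appearance. Have evenly spaced H&E sections read for presence of tumor, number of foci and their size, with a human tumor marker for uncertain foci. Take extra levels from negative lungs and tighten the spacing if anything turns up. Then work out what proportion of histology-positive lungs gave light. That tells you whether imaging is valid in this host.

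Second, size the main experiment. Let a be histological incidence in controls, b the treated incidence you want to detect, and m their average. For 80% power at two-sided 5% significance, each arm needs:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

For example, a = 0.50 and b = 0.25 gives about 58 evaluable mice per arm.

If imaging is indispensable and fails the pilot, arrange to keep your athymic nudes.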